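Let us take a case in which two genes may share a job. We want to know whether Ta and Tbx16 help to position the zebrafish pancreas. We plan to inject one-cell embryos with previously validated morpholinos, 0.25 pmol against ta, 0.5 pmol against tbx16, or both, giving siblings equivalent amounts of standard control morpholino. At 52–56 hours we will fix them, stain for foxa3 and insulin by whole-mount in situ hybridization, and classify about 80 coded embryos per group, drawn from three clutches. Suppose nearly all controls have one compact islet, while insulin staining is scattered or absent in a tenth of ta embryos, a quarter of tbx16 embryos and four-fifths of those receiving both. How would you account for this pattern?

Let's start with the arithmetic. If the two knockdowns acted independently, we would expect 0.9 × 0.75 of the double morphants to be normal, leaving about a third affected. We see four-fifths, which looks like two genes covering for each other.

Now suppose that reading proved wrong, although the controls looked fine. The standard control matches the amount injected but cannot reveal sequence-specific toxicity, so two mildly toxic oligos might together kill enough cells to disrupt the islet. How likely is that? Our combined 0.75 pmol is roughly 6 ng, a moderate dose of previously validated reagents. Toxicity would have to supply most of the jump from a third to four-fifths, while these related T-box factors already have overlapping roles established in mutants. We would also expect warning signs such as widespread neural death. It could add a few cases, but it is an unlikely main cause.

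We could also overread the word position. Losing both genes removes most trunk and tail mesoderm, which signals to the endoderm and provides the surroundings in which islet cells gather. We should therefore expect badly malformed double morphants, and much of the pancreatic defect may be indirect. That still counts as a requirement for the genes, but it does not place their action inside pancreatic cells. Our foxa3 stain helps here, because we can see whether scattered or missing insulin cells accompany split, reduced or absent gut endoderm.

So we would account for the pattern by partial redundancy: either factor usually suffices for a compact islet, with Tbx16 apparently contributing more at these doses, and losing both usually prevents it. The likely route is their early work in mesoderm and endoderm formation and movement. We would report scattered and absent staining separately, since the first supports a positioning defect, while the second could reflect failed specification or survival.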